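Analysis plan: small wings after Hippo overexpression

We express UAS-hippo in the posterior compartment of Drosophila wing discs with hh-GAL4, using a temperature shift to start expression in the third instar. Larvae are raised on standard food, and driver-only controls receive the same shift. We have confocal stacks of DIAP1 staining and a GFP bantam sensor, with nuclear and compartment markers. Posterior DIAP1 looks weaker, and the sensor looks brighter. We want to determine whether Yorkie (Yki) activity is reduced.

These signals arise because Yki promotes transcription of diap1 and the microRNA bantam. When Yki activity falls, cells make less DIAP1 and less bantam. Since bantam represses the sensor, GFP rises.

The same pattern can mislead when TOR is hyperactivated, as with Rheb expression. Both anti-apoptotic products can then fall with no detectable loss of Yki activity, so a conclusion requires transcriptional reporters and, if readouts conflict, enhancer occupancy. TOR inhibition causes a different problem, making Yki more nuclear and less phosphorylated while its binding and output fall.

Our transgene, however, is Hippo itself, which activates Warts, the kinase that inhibits Yki. DIAP1 and bantam remain useful readouts for direct manipulation of this pathway, so we will analyze the existing images in the standard way.

1. We will code the files to hide genotype, confirm that acquisition settings match, and exclude torn, folded or saturated samples.
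2. We will outline comparable anterior and posterior pouch regions using only the marker channels. We will measure intact epithelium, leaving out extruded cells and fragmented nuclei.
3. For each channel, we will subtract background and divide mean posterior intensity by mean anterior intensity, giving one ratio per disc.
4. We will compare these ratios with those of driver-only controls, which accounts for normal differences between compartments. Discs from the same larva will be averaged, and effects will be reported with confidence intervals.

If the DIAP1 ratio falls and the sensor ratio rises, we will conclude that Hippo overexpression reduced Yki activity. That conclusion needs no additional reporter crosses or chromatin immunoprecipitation.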